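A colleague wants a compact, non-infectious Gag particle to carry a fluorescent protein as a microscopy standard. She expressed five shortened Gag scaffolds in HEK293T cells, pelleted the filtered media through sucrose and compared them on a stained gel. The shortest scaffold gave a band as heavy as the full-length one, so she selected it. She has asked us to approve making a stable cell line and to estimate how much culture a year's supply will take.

The culture estimate has to wait, because it assumes that the band consists of particles. Gag that cannot assemble can still give a heavy, clean pellet band, probably by being shed on pieces of membrane. She could spend months on a line that yields no usable standard.

Before committing, she should obtain thin-section electron micrographs of cells expressing the chosen scaffold, full-length Gag and empty vector. She should use the intended production cells, fix independent transfections at about 48 hours, and inspect the cell surface, interior and surrounding space. The full-length sample should contain dense spheres around 100 nm in diameter.

If her scaffold also gives spherical buds and free particles, she can proceed and compare yields as 100 × (scaffold pellet/lysate) / (full-length pellet/lysate), using one detection method throughout. If it gives only wide, dense patches of membrane, she should image the pellet for overlooked particles and, finding none, screen the next scaffold.

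Nobody knows how often shortened scaffolds mislead in this way, but her gel cannot exclude it.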